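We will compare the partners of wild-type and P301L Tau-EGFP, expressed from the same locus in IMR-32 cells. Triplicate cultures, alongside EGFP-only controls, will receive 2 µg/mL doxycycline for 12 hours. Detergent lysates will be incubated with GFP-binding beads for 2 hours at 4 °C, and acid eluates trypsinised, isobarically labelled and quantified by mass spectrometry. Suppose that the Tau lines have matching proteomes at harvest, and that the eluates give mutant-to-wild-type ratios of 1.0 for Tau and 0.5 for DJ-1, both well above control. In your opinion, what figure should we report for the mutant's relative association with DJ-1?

The relevant quantity is the DJ-1 recovered per unit of captured Tau. A lower DJ-1 signal could be misleading if the mutant cells contained less DJ-1, or if less mutant Tau reached the beads. Neither applies here, because the proteomes match at harvest and the Tau ratio in the eluates is 1.0. Enrichment well above the EGFP-only control also means that sticking to the tag or beads contributes little.

Might the two-hour incubation distort the comparison, given that complexes can dissociate or form after lysis? Both Tau forms spend the same time in the same buffer with the same supply of DJ-1. Any difference in retention therefore still reflects how the two forms associate with it, directly or through other proteins. That is what a pull-down sets out to measure, and it requires no correction to the ratio.

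Dividing the DJ-1 ratio by the bait ratio gives 0.5/1.0. Report a relative association of 0.5, with the variation across your triplicates: P301L Tau recovers about half as much DJ-1 as wild-type Tau.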